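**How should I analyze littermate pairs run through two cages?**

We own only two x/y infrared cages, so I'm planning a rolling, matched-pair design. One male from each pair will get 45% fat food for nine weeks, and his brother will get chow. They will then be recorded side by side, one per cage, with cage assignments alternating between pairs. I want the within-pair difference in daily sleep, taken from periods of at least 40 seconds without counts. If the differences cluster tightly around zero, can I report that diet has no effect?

**Best answer**

Each number in your analysis starts with a mouse interrupting a light beam. The software logs the interruptions and labels sufficiently long gaps as sleep, without any information about brain state.

That labeling is validated for healthy lean mice. In singly housed males made obese on a diet like yours, it fails to recover the additional one to two hours of daily sleep established by EEG. This happens even when their counts are plainly lower, and it also happens with gaps of 20, 30 or 50 seconds. The reason is unsettled. Broader mice may break beams more easily, diet may affect sleep separately from movement, or sparse cages may alter sleep itself.

Pairing controls for litter and recording date, and alternating cages balances equipment differences. However, every pair still compares an obese mouse with a lean one, so even a tight cluster around zero would not justify your conclusion.

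Keep the design and change the source of the sleep values:

1. Implant both brothers for EEG/EMG and allow recovery before recording at week nine. This is the essential step, because it distinguishes sleep from motionless waking under any of those explanations.
2. Record the brothers on the same days in matching housing, and follow their weights. I would use home cages, since bench experience suggests poor weight gain on high-fat food when mice are tethered in sparse beam cages.
3. Calculate each animal's daily EEG sleep, then subtract the lean brother's value from the obese brother's.
4. For movement, give each pair a week of acclimation to single housing, followed by three days of beam recording in 10-second bins.
5. Summarize those counts for every two hours, each light and dark phase, and each day. Expect the obese brothers to be less active in darkness.

Run one paired analysis on the beam counts and report it as locomotor activity. Run another on the EEG totals, and report that mean difference and its confidence interval as the effect of diet on sleep.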